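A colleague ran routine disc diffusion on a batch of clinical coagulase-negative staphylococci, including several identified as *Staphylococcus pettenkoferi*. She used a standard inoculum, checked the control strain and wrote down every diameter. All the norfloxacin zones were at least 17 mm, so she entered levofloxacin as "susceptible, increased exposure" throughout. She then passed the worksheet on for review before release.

An inhibition zone forms where drug diffusing from the disc is concentrated enough to stop growth. Resistance shrinks it, but the starting size depends on the species. *S. pettenkoferi* starts near 36 mm with norfloxacin, and levofloxacin-resistant isolates can still reach 22–25 mm. Her technique was sound, but the genus-wide cutoff lets such isolates through, and a control strain cannot expose that.

She should reread the *S. pettenkoferi* rows with 36 mm in mind. For passing zones under roughly 30 mm, she should withdraw the entry and measure the levofloxacin minimum inhibitory concentration (MIC). EUCAST version 15 classes values above 1 mg/L as resistant. A result that contradicts the disc needs a second method, and resistance stands once confirmed. For bloodstream or bone infections that may be treated with levofloxacin, she should consider an MIC whatever the zone.

Most of her entries are probably right. The 30 mm figure is a precaution based on little evidence, which she can check by plotting this species' zones against MICs, counting each patient once.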